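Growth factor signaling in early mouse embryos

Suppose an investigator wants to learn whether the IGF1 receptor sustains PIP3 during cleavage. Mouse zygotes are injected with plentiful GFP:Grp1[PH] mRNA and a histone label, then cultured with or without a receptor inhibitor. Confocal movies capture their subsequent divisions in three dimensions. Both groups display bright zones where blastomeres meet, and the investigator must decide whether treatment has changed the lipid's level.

A surviving bright zone does not establish that PIP3 is unchanged. Highly expressed Grp1 sensor can retain or extend its pattern after upstream signaling stops, possibly by attaching to other lipids. The better comparison follows each cell's membrane against its cytoplasm through mitosis, because a decrease may show only briefly.

Align divisions on metaphase and segment blastomeres and nuclei. Take cytoplasm as the eroded cell without its nucleus, and membrane as the shell between dilated and eroded outlines. Keep shell pixels exceeding 105% of mean perinuclear cytoplasm, then calculate raw mean membrane divided by raw mean cytoplasm. Average within embryos and plot the entire time course. Apply a Mann–Whitney test to embryos at a time selected from a separate pilot.

Include a high-PIP3 control, and vary the cutoff, which can compress differences. Analyze a general membrane marker too, since apposed membranes add brightness. These precautions derive from limited observations in flies, so confirm the pattern and timing with less mRNA and interpret the ratios only in relative terms.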